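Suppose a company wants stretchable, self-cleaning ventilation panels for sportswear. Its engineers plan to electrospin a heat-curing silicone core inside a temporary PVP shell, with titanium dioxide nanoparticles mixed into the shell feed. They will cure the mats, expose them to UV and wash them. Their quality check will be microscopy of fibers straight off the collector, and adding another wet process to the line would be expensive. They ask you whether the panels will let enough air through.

You cannot answer them with that microscope image, and a closely related material shows why. Put 5–16 wt% nanoscale ZnO in the PVP shell solids around Sylgard 184, and you get smooth, normal-looking fibers. Cure, irradiate and wash them, and hardly any air gets through. Much of the ZnO is gone, too. The leading explanation for the blockage is that the gaps between fibers shrink or shut.

Our engineers have a different particle, so for them this is a risk to check. If changing the process were cheap, I would simply tell them to add the particles last. Since it is expensive, they should first spin several mats with titanium dioxide and several without. They take both sets through the entire process, including the wash, and measure airflow at the same pressure, say 100 Pa. Why several? Even plain mats differ a great deal.

Now, what would adding the particles last involve? You spin with nothing but PVP and solvent in the shell. You collect at 100 °C, hold that temperature for another 24 hours, and rinse three times with 5 mL of ethanol. For ZnO, you then immerse a 6 cm mat in 9.1 mL of isopropanol containing 0.108–0.35 mg/mL of particles and apply 365 nm light at 5 mW/cm² for two hours. More ZnO stays on, and most mats breathe about as well as before. The top loading costs over half the tensile strength, which matters in clothing. For titanium dioxide, treat those amounts as starting values.

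Let the washed mats decide. If the loaded ones breathe like the controls, keep the existing line and move on to activity testing. If they fall well below the controls, try attachment after washing, and confirm airflow, activity and strength before buying the equipment.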